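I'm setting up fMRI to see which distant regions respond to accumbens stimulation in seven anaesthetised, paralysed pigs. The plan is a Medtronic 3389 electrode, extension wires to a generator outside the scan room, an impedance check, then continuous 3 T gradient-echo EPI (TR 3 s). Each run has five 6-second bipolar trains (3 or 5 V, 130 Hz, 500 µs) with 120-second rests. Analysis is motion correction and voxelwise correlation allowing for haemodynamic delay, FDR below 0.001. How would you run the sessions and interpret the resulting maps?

BOLD follows neural activity slowly, so a 6-second train should give a response that builds over several seconds, peaks around or after the end of the train, and recovers well within your 120-second rest. The electrode also causes local signal dropout, and its wires can pick up radiofrequency and gradient energy.

Could that pickup imitate a response? It would have to vary with the trains, but the scanner plays the same pulses during stimulation and rest, so its coupling to the cable is common to both. Bipolar current stays close to the contacts, and any interference from switching the generator on would be immediate. Delayed, anatomically organised responses in distant regions are therefore very unlikely to be cable artefacts.

I'd go ahead as planned. Run the extensions straight along the bore without loops, through a filtered panel, and keep radiofrequency power low to limit tip heating. Confirm placement anatomically, check impedance before and after, and hold anaesthetic depth, end-tidal CO2, blood pressure and temperature steady. Counterbalance 3 and 5 V across pigs.

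Then mask the dropout, plot train-averaged time courses and summarise with the pig as the unit. Read consistent clusters as regions modulated by accumbens-area stimulation, plausibly including prefrontal, cingulate and insular cortex, probably more extensively at 5 V. They can reflect direct, antidromic or multisynaptic recruitment, so the maps describe the functional network engaged under anaesthesia.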